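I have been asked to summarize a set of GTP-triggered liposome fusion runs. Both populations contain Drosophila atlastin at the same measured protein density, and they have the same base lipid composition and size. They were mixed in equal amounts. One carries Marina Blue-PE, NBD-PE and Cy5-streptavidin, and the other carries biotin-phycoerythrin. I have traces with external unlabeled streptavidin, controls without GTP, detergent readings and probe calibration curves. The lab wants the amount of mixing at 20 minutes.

My first question is whether it matters which side got the probes. It can when the partners differ, as with synaptobrevin and syntaxin-1–SNAP-25 liposomes stimulated by C2AB. There, one side might extract dye or fuse repeatedly, and the reaction needs running in both labeling orientations.

Here both sides have the same protein, density, lipids and size. Exchanging the probes would recreate the very mixture I already have, so there is no second orientation to test. I will analyze the existing runs.

For lipid mixing, I will subtract the starting fluorescence, normalize to the dilution-corrected detergent value above that baseline, and compare with the control lacking GTP. The dye calibration gives me the signal for one round of equal-sized fusion, [E(x) − E(x/2)]/E(x), where E is FRET efficiency and x is the starting dye density. For contents, I will normalize the protected traces to the detergent reading taken without external streptavidin and consult the probe titration. Then I will report both 20-minute values with their variability, using content mixing to support the fusion interpretation.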